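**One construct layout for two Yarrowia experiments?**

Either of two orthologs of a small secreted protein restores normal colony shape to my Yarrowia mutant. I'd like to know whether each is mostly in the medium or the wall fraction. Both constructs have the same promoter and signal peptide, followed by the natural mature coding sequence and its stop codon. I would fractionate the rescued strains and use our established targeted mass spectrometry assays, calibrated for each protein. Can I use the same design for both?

Your mature proteins carry no added residues, and the instrument detects their own peptides. Sharing a design becomes risky when it includes a tag, because the same tag in the same place can spare one small secreted fungal protein and inactivate its ortholog, even while that ortholog reaches its usual compartment. You have no fusion to raise that question. The proteins you will measure are the untagged ones that already rescue your mutant. Keep the shared layout, fractionate both strains and compare their wall and medium shares as planned.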